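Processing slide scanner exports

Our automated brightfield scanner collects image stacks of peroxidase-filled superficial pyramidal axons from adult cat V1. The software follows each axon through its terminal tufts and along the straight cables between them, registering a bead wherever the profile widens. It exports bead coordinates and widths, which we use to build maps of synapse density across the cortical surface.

1. Tag every bead as tuft or cable before mapping. The scanner sees only shape, and about half of cable beads are nonsynaptic, housing mitochondria but lacking vesicles.

2. Compute synapses as tuft beads + 0.55 × cable beads in each map bin. Tuft beads almost all form synapses, but treating cable beads likewise nearly doubles the density between tufts.

3. Remap using 0.4 and 0.7, because the cable factor is provisional. It probably also depends on your detection threshold, so check detected beads by serial electron microscopy when you can.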